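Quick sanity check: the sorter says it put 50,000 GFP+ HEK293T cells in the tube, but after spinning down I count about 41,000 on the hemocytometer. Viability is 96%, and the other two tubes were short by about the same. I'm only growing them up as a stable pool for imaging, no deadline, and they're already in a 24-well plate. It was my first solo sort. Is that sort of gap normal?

Yes, that's normal. You recovered 82% of the sorter's count, and roughly 70 to 90% is typical after a spin. With 96% viability and three tubes that agree, your first solo sort went well.

The sorter counts the drops it decides to deflect, and a few of those miss the liquid or don't contain the cell. More cells stay on the tube wall or leave with the supernatant. A hemocytometer count is also only good to about 10% if you count around 100 cells, so some of the gap may just be counting error.

About 41,000 cells is a comfortable start for one well of a 24-well plate. Leave them overnight in around 0.5 mL of complete medium, check that they've attached, and change the medium after a day or two, pipetting down the wall because 293Ts lift easily. Pen/strep for the first week is sensible after a sort. They should be near 80% confluent in roughly three to five days, when you can move them to a 6-well plate and then a flask. If your construct has a selection marker, resume your usual maintenance dose once they're attached and growing.

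Check the GFP after two or three passages and freeze a few vials early, since pools can drift as dim cells outgrow bright ones. If the positive fraction falls too far for your imaging, a second sort usually tidies it up, particularly if the first was soon after transfection, when some of the signal can be transient.

For a future sort where every cell counts, coat polypropylene collection tubes with serum, put 1 mL or so of medium in each, and check that the side stream lands in the liquid. Spin at about 300 g for five minutes in a swinging bucket and leave 50 to 100 µL above the pellet. When you need a particular number, sort about 25 to 30% extra.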